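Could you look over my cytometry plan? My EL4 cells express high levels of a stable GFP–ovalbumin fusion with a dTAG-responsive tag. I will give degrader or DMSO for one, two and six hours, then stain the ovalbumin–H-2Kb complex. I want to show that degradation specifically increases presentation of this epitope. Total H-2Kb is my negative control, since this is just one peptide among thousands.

One strong epitope released from an abundant protein can increase total H-2Kb, because class I export and stability depend on peptides that may be in short supply. Your control could therefore move when the experiment works.

Use H-2Db as the negative control, and give parental EL4 cells both treatments. Both controls should stay flat, whereas a parental response means an antigen-independent drug effect. Subtract stained parental background from the complex signal, compare degrader with DMSO, and report H-2Kb alongside without normalizing to it. Whether H-2Kb rises in EL4 needs measuring, as evidence is sparse.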